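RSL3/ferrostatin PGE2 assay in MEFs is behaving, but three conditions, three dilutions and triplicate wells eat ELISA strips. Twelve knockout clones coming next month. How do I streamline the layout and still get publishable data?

Drop to one dilution and one ELISA well per culture, and put your replication into three independent experiments, since those are the n that reviewers care about. Use your existing data to choose a dilution for each condition that lands near the middle of the curve, within about 20 to 80% B/B0.

Keep vehicle, RSL3 and RSL3 plus ferrostatin, and add ferrostatin alone, because it can lower PGE2 release from healthy MEFs. To tie the release to ferroptosis, RSL3 should give a clearly smaller fold increase with ferrostatin than without, each against its own baseline.

Twelve clones plus a control line then make 52 samples. With about 24 wells for duplicate standards and kit controls, each experiment fits on one plate, leaving room to duplicate the RSL3 samples and include cell-free medium and a pooled, aliquoted supernatant to track plate variation. That is three plates in total. Freeze spare aliquots so you can rerun anything out of range.

If the clones represent only a few genes, you can save more by taking two or three validated clones per gene forward, chosen on knockout confirmation before seeing PGE2. Eight lines fit on a plate in full duplicate, which is the better layout if your replicate CVs exceed about 15%.

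Measure viability and cell number in parallel, since a clone that grows slowly or resists RSL3 can look like a PGE2 mutant. Analyze log concentrations with experiment as a blocking factor, test the interaction between RSL3 and ferrostatin, and show each clone separately.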